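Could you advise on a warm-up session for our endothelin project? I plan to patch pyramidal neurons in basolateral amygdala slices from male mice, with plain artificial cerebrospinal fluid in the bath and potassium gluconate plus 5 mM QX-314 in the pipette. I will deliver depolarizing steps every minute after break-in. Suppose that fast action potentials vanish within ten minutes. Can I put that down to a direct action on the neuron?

Yes. Total spike loss needs further evidence when these slices receive nanomolar endothelin-1. At 1 nM, that peptide abolishes evoked firing and may also constrict vessels and unsettle the recording, which is why work with it starts at 200 pM.

Your bath contains no endothelin-1, however, and your pipette contains QX-314, which blocks voltage-gated sodium channels from inside the cell. Losing fast spikes is its expected action. Begin the steps just after break-in, follow series resistance as you normally would, and report the loss as sodium channel block in the recorded neuron.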